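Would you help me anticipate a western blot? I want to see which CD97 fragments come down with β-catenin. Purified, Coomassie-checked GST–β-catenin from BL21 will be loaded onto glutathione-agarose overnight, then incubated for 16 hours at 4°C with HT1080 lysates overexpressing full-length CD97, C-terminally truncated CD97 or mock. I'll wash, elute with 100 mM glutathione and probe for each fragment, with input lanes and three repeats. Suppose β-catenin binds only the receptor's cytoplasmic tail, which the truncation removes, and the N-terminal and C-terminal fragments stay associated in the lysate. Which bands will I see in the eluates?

CD97 cleaves itself into an extracellular N-terminal fragment and a membrane-spanning C-terminal fragment that carries the tail. Since they stay associated in the lysate, β-catenin captures the C-terminal fragment directly and brings the N-terminal fragment along. Glutathione releases the whole assembly, provided the 100 mM solution is adjusted to about pH 8, and SDS then separates the partners.

During 16 hours, overexpressed receptor could also stick to GST or agarose. To mimic the result, that sticking would have to be both substantial and tail-dependent. The truncated receptor retains the extracellular region and presumably hydrophobic membrane segments, so at matched input it should reveal general stickiness. Glutathione elution also leaves much bead-adsorbed material behind. A GST-only lane would confirm specificity, but this background is unlikely to dominate.

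At detection, boiling can aggregate the membrane-spanning fragment, so samples should be warmed gently. An antibody against the tail cannot see the truncated form, making the N-terminal blot the informative comparison for that construct.

The full-length eluate should therefore show both fragments as separate bands: a broad, glycosylated N-terminal band at roughly 70–100 kDa, depending on isoform, and a C-terminal band at roughly 25–30 kDa. Truncated and mock eluates should show neither, apart from possible faint endogenous CD97, although the truncated input should contain plentiful N-terminal fragment. GST–β-catenin, at roughly 110–115 kDa, will be present in every eluate. Recovery of the N-terminal fragment reflects its association with the C-terminal fragment and does not imply direct binding.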